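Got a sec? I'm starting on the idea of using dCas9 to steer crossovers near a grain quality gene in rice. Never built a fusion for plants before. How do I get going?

Start by adapting a rice-tested dCas9 vector and checking that your parents have SNPs and no inversion around the gene. SPO11-1 is the obvious fusion partner, but it's a gamble: targeting works in yeast but is unreliable in plants. Use its genomic sequence, since a cDNA fusion may be inactive without the introns. That may not hold for every construct, so check that yours restores fertility to spo11-1 nulls (transform callus from a heterozygote's seeds).

I'd use Golden Gate to assemble a maize ubiquitin promoter, rice-optimised dCas9 with two nuclear localisation signals, a tag, a flexible linker and genomic SPO11-1. Add four to six guides targeting nearby open chromatin in both parents. Check expression in protoplasts, and test the guides there with active Cas9.

Then transform one parent, cross strong expressers, and score recombination in F1 pollen against a no-guide control. Measure that interval's baseline first, since it tells you whether an increase would be detectable. Run mixed parental pollen alongside and subtract its rate, because false recombinants can rival real ones over short intervals.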